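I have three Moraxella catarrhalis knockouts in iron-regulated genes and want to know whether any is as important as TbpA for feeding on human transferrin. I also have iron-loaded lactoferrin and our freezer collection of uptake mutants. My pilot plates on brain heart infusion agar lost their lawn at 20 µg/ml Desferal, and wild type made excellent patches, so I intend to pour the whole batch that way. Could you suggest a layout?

Picking the first concentration that removes the lawn is the customary choice, but it can leave cells able to grow on transferrin without TbpA. A knockout just as important as TbpA could then look healthy.

Calibrate before pouring the batch. Take tbpA and lbpA nulls from your collection and plate them and wild type at 10, 20, 30, 40 and 50 µg/ml. Use 100 µl of log-phase cells at OD600 0.05 and 5 µl spots of 50 mg/ml iron-loaded protein, adding buffer and non-host transferrin controls.

Each protein's usable window is where its receptor null gives no patch and wild type remains strong. Transferrin's may begin near 30 µg/ml and lactoferrin's near 20, but these are visual estimates from a single background, so trust your own controls.

Test all three knockouts at both edges of each window, always beside the nulls. The upper edge alone can make a helper look essential. A TbpA-like mutant should fail throughout the transferrin window and still use lactoferrin. Confirm defects by complementation, and investigate partial ones with double mutants.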